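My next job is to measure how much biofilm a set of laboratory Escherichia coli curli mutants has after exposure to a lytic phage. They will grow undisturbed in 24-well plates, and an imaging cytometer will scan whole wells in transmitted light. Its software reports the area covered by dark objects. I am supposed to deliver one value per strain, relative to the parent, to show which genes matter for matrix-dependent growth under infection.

The easy route is to export the coverage column, but that treats every dark object as biofilm. In static Vibrio cholerae cultures, at least one phage causes some biofilm-defective mutants to form aggregates that wild type does not, even when they cannot make their matrix polysaccharide. I don't know that E. coli does this. It is enough to justify a control, since a clean-looking parent would tell me nothing about clumping in the mutants.

First, I need this species' own matrix-null strain. Deleting csgA removes curli, but if our parent also makes cellulose or another matrix polysaccharide, I need a strain lacking those too.

Second, I will put a few wells of that null and the parent through the real protocol, with the same phage and dose, scanning from start to finish.

Third, I will normalize local contrast, threshold, and export the area of each connected object. I will total the areas with and without an upper size limit and lay the masks over the images.

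Fourth, I will let the null decide the scoring. If it is near zero against the parent without a limit, I will use none. If it scores appreciably, I will look for a cutoff that removes its clumps and keeps the parent's biofilms, then apply that to every well. I won't borrow the 0.026 mm² used in one V. cholerae setup, because real E. coli biofilms could be larger than that.

Fifth, if no size separates them, I will switch to labeling the matrix.

Finally, I will check the strain order with a curli-promoter luciferase reporter. It avoids segmentation, although it reports transcription and will not register a defect confined to fiber assembly.

I will book the pilot plate first and deliver mutant values once the infected null scores about zero and the parent's biofilm is still counted.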